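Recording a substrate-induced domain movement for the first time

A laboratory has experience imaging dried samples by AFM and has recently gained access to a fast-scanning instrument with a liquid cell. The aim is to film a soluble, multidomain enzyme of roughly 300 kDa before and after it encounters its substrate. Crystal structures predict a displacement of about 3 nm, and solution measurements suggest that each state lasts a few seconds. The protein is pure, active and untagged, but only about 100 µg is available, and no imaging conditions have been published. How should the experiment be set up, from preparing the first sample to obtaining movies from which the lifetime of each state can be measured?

Start by finding a surface that holds the enzyme without stopping it. Freeze small aliquots, apply 2 µL at about 10 nM to freshly cleaved mica for three minutes, and rinse with activity buffer, never letting it dry. Accept some movement and align frames afterwards. If molecules slide too much to track, lower the salt or try mica treated with 0.01% aminopropyltriethoxysilane. Use the weakest attachment that works, since sticky coatings such as polylysine may restrict domain motion.

Use tapping mode with short cantilevers near 0.1 N/m, a free amplitude of 1 to 2 nm and a 90% setpoint. Scan 80 nm at 100 pixels square and ten frames per second.

Film without substrate, then add it near Km and at saturation, with buffer and inhibitor controls. If responses take minutes or need excessive substrate, try weaker attachment. Track domain separation or height, guided by images simulated from the structures. Fit a few hundred dwell times per state from ten or more molecules, checking that lifetimes are independent of tapping force and surface.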